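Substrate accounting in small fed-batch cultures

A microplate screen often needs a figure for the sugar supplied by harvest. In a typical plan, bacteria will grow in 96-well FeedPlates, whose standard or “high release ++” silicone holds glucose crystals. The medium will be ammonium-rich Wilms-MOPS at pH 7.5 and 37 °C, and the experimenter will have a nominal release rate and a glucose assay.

A nominal rate ignores the medium. In cell-free Wilms-MOPS under these conditions, standard plates lose about half their measurable delivery at ammonium concentrations above roughly 20 mM. The ++ silicone scarcely responds to ammonium, pH or osmolality there.

Incubate your chosen plate with your exact medium, without cells. Assay three separate wells per time point, correct for evaporation, and fit mass = rate × time + initial burst, staying below 13 mg for standard plates. Reserve their corrections and 0.9 mg intercept for that silicone, and give every other formulation its own fit.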